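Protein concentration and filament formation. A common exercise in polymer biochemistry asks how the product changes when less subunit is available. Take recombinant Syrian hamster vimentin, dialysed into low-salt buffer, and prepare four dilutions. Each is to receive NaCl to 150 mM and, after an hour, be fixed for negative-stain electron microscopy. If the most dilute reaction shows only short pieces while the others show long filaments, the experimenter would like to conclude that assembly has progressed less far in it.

That conclusion is sound. Grids are a poor guide to vimentin assembly when zinc is the trigger, because they then carry scant, irregular material although the protein associates in solution and forms long fibres on a slide. Here the trigger is sodium chloride, which yields regular filaments that electron microscopy displays well. The experimenter should therefore prepare the four sets of grids as planned, measure the filaments, and report shorter ones in the dilute reaction as less advanced assembly.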